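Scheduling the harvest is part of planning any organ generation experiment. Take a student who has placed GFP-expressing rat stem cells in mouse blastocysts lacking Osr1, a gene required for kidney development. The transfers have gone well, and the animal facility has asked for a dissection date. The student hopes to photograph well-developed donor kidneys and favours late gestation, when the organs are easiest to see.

Book the dissection for E13.5 and let the kidneys mature in organ culture for five to seven days. Only embryos with at least about 30–40% rat cells in the tail are likely to have kidneys, and these same embryos reportedly do not live past E14.5. A late harvest would leave mainly weak chimeras with nothing to photograph.

Run each dissociated tail through a flow cytometer and read the kidney count against its GFP percentage. Absent kidneys below that range do not show that rescue is impossible. The range is tentative, so confirm it in your own nulls.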